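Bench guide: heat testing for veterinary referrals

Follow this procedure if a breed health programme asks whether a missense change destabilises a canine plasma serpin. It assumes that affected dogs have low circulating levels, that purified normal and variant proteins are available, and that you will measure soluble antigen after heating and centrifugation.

Heat stability depends on the medium. A yeast-made human C1-inhibitor variant bearing a new cysteine equals wild type in buffer but is less stable in Ficoll, possibly through crowding or chemical effects. Dog serpins might share that risk.

1. Prepare both proteins with and without 30% Ficoll, since the low levels suggest a defect.
2. Heat for two hours at several temperatures, keeping matched 4 °C references to correct for input.
3. Compare soluble fractions within each medium, because Ficoll slows pelleting.
4. Name the medium beside every match, and never clear a variant on these curves alone.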